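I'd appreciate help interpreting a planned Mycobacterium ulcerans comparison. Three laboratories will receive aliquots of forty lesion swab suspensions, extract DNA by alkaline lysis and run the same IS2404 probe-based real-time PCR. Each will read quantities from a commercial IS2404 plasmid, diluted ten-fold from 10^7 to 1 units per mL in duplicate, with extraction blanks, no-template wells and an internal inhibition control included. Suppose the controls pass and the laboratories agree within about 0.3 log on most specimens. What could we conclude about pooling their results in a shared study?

Consider what an IS2404 sequence goes through on its way to your three instruments. It sits inside a tough, clump-forming bacillus, which may settle during aliquoting or die in transit. Death hardly matters because the short target survives, and alkali releases it as amplifiable single strands. Uneven clumping or lysis could give the laboratories different amounts, but that would appear as disagreement. Your roughly twofold spread already includes those effects and is small beside loads that can span several orders of magnitude.

The plasmid has a different journey. It skips extraction, may amplify late if supercoiled, and can stick to tubes while waiting at high dilution. A shared calibration bias could shift everyone's absolute values severalfold without harming comparability. At the bottom of the series, it may never reach the well: if a unit is one copy, a 5 µL addition at 1 unit per mL contains only 0.005 copies on average. If units are genome equivalents, it contains roughly one. Either way, dropouts there set your quantification limit without undermining agreement above it.

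You could reasonably conclude that the laboratories are comparable enough to pool results under this protocol, across the range where they agreed. Use a common quantification limit based on reliably amplifying standards, check that the few discrepant specimens are weak or clumpy rather than consistently from one site, and retain laboratory as a variable. Report the values as plasmid-calibrated IS2404 quantities, since they do not count viable bacteria, and be cautious about twofold differences between individual specimens.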